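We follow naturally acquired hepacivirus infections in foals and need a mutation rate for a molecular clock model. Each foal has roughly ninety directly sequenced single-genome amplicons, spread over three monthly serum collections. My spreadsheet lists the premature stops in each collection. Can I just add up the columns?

Adding them up is customary, but stop-bearing genomes can leave descendants, so you may count one mutation several times. At your depth, ordinary copying errors almost never coincide.

Check first for host-editing hotspots, where stops do recur independently. Analyse those separately, merging repeats only given evidence of shared ancestry. For other sites, pool each foal's collections and count identical stops once, unless they clearly arose in different founder lineages. Use that total as N in μ = 3N/T, where T counts possible stop-creating substitutions across every scored genome, including duplicates.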